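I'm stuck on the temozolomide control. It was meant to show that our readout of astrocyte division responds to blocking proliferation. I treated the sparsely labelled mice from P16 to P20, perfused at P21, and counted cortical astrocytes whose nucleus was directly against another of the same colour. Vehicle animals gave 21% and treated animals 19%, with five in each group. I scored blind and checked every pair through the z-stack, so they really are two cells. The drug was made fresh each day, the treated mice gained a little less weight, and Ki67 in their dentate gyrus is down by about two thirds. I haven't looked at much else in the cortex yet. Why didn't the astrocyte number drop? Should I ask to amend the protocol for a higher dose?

The likeliest reason is that your pairs formed before treatment began, so I wouldn't ask for a higher dose. Cortical astrocytes divide mostly in the first two postnatal weeks. Sisters move apart less as the cortex matures, and some appear to stay side by side, so the paired fraction changes little even as division almost stops. Blocking division from P16 won't remove existing pairs. Your z-stacks establish that there are two cells, but not when they were born.

The dentate result shows that the drug reached the brain and worked. Weaker action in cortex is possible, but with so little division to block, more drug would probably just add toxicity.

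I'd check in this order:

- Stain spare vehicle sections for Ki67 with Sox9. If almost no paired astrocytes are positive, the 21% isn't reporting ongoing division.
- Count pairs in untreated P16 cortex with the same labelling. A value already near 20% would support their predating treatment.
- If you need their birthdates, give EdU at P4 to P7 or P16 to P20 in separate groups and collect at P21. I'd expect labelled pairs mainly after the early pulses.

For a working control, use the fraction of astrocytes incorporating EdU as your readout and test inhibition during the first week, when there is division to suppress. That would need an amendment and a small tolerability pilot. Pair counts are a poor substitute even at that age, because they depend on how quickly sisters separate as well as how often cells divide. Call your measure "adjacent same-colour pairs", and revisit any conclusions that treated it as current proliferation.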